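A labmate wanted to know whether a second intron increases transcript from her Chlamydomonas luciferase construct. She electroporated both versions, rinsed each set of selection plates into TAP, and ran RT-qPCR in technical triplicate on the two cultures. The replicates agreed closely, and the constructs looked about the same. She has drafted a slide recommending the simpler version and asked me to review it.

Pooling resistant colonies is the customary way to average position effects, but it often yields a culture of mostly non-expressers. The expressing share can lie anywhere from under 5% to about 80%, and hers is unknown. If it is low, RT-qPCR background could conceal a gain that luciferase would pick up. Tight triplicates cannot exclude that.

She should transform again and measure activity in equal numbers of random colonies, about 160 per version, subtracting parental signal and dividing by chlorophyll fluorescence. If positives are uncommon, she should expand the leading five of each, confirm their activity, and extract DNase-treated RNA clone by clone to see the spread. The revised slide should show 2^(−ΔΔCq) for these top expressers, with the percentage expressing and unselected pool activity listed separately.

Her conclusion may survive, since this failure is not well established and other labs' experience is mixed. She can check by asking whether transcript follows luminescence in the same cultures and amplifies well ahead of parental and no-reverse-transcriptase controls.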